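Staining leaf hairs with Toluidine Blue is meant to show whether they contain pectin. Roughly handled hairs colour in minutes, while gently handled ones need longer, probably because unbroken walls slow the dye.

Adding a dissolved radical to a fungus is meant to intensify its wall's magnetic resonance signals. Without grinding, it may have no effect, probably because it stays outside the packed polymers. Both reagents appear limited by delivery.

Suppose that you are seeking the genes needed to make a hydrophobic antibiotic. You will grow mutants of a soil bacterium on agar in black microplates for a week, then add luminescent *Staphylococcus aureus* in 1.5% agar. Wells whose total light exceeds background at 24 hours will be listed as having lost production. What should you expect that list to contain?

The test depends on penetration of a solid, and incomplete penetration imitates a missing substance.

| Part | Leaf hair | Fungus | Mutant screen |
|---|---|---|---|
| Agent | Dye | Radical | Antibiotic |
| Probable barrier | Intact wall | Packed polymers | Agar overlay |
| False inference | No pectin | Useless radical | No production |

Expect the list to include mutants that still produce. Reporter cells can persist in a luminous ring at the wall, apparently out of the antibiotic's range, so irrelevant genes would look necessary.

Unlike the two walls, this barrier is the experimenter's own addition. Replace it with 100 µL of nutrient broth containing reporter at 5 × 10^5 CFU/mL, and read at 24 and 48 hours. True nonproducers may still dim the reporter by competition, so score production as retained only at or below the blank mean plus four standard deviations. Confirm that the parent strain meets that threshold before listing any mutant.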